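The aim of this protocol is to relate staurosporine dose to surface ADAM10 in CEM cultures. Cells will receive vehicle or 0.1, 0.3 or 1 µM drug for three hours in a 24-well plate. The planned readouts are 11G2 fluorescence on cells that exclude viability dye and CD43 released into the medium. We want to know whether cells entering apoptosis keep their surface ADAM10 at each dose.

1. Plan a second measurement of surface ADAM10 from the outset. Within about three hours, staurosporine leaves nearly all apoptotic CEM cells unstained by 11G2, although ADAM10-dependent CD43 release increases. A falling dose curve from this clone alone cannot show whether the protein has gone or its epitope has become inaccessible.

2. Add annexin V and an active caspase-3 readout to the panel. Early apoptotic cells exclude viability dye, so a dye-only gate mixes them with healthy cells in proportions that change with dose. Analyze the populations separately. On cells negative for both markers, read 11G2 as usual.

3. Split each well into parallel aliquots. Give one 11G2 and another a knockout-validated antibody recognizing an extracellular epitope outside the disintegrin domain, because that domain carries the 11G2 site. Reserve cells for background controls.

4. Apply the antibodies while cells are intact, ahead of any fixation or permeabilization, so that internal ADAM10 does not contribute.

5. At every dose, compute (apoptotic signal − apoptotic background) / (live signal − live background) for each antibody. Separate backgrounds allow for changes in dying cells, and the ratio lets you compare antibodies of different brightness.

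6. Include matching wells with GI254023X. The CD43 release blocked by this inhibitor measures ADAM10 activity, although it does not tell you how much enzyme remains.

7. Where only the 11G2 ratio is reduced, record a loss of 11G2 staining consistent with masking. No replacement is yet established for apoptotic cells, so try the second antibody first for the dose curve.

8. Where both ratios are reduced, seek biochemical confirmation, since two epitopes can both be obscured. Try sorting intact cells by annexin V, biotinylating the surfaces of equal numbers on ice, recovering labeled protein on streptavidin and blotting for mature ADAM10. Conclude that surface protein is lost if the apoptotic fraction yields less, and that it is retained if the yields match.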